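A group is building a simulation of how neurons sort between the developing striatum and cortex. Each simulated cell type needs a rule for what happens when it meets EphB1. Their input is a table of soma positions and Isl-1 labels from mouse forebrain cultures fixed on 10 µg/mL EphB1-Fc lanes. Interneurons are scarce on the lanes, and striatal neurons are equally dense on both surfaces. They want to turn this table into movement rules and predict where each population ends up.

Collect positions at 50 µg/mL EphB1-Fc with 80 µg/mL clustering antibody, alongside 10 with 30, before assigning the striatal rule. The reason follows from how fixed cells come to be where they are.

On equally wide lanes, a wandering cell alternates between surfaces. Once the distribution settles, density D on each surface is proportional to the mean duration T of a visit. Preference is therefore

P = D_on/(D_on + D_off) = T_on/(T_on + T_off).

Repulsion turns cells back at the border, lengthening T_off and pushing P below 0.5. Stopping lengthens T_on, but only if signaling is strong enough to restrain movement. Below that level, T_on roughly equals T_off, and P is about 0.5, just as for a cell that cannot detect the cue.

Nothing requires turning and stopping to share a threshold. Interneuron avoidance thus cannot justify an "ignore EphB1" rule, which could send simulated striatal neurons straight through their destination.

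Calculate P by population and dose, with matched Fc controls, and verify arrest by live imaging before encoding it. Two doses cannot locate the threshold, so vary it in the simulation.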